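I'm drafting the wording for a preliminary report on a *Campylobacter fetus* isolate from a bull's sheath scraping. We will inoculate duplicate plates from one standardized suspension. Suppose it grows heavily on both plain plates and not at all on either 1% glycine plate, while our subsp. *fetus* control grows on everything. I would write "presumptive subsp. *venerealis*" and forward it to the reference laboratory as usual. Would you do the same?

Yes, I would. The trouble with this test comes when an isolate grows at 1%, because *venerealis*, including biovar intermedius, can do that and be taken for *fetus*. How often is unclear from the little evidence available. For such growers, a laboratory without genetic tests should check a range of concentrations against genotyped strains on its own medium, trying growth above 1.1% as an initial, unproven criterion for *fetus*.

Your isolate would have failed at 1%, with the plain plates showing a healthy inoculum. That is presumptive *venerealis* under either cutoff, so higher concentrations would tell you nothing more.

If the veterinarian wants a biovar, add H2S production from cysteine and selenite reduction. Two negatives fit a classical strain, whereas intermedius is nearly always positive in both.

Keep your routine referral and ask for genetic confirmation, as for any bovine reproductive isolate. Follow your local notification procedure, and send the preliminary report with the wording you propose.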